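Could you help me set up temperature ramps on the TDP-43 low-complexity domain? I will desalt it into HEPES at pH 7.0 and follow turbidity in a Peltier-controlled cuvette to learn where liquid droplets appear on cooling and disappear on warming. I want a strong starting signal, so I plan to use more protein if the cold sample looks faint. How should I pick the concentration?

Image a more dilute sample before strengthening a faint one. When the His-tagged domain is dissolved from powder into weak phosphate, droplets become smaller and stop fusing between 40 and 100 μM, and 200 μM is clearer than 100 μM. Whether desalted protein in HEPES does this is an open question.

At your cold starting temperature, find the lowest concentration that gives droplets and work upward in doublings, keeping final pH and sample age equal. Watch each under the microscope. Run your ramps at the concentration with large, readily fusing droplets, even if another scatters more.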